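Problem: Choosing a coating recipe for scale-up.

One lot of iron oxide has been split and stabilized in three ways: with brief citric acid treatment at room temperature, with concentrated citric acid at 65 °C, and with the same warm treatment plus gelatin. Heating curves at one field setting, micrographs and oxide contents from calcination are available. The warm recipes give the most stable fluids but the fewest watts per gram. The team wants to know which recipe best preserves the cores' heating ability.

Likely cause: The ranking may reflect how much oxide survived. Warm citric acid turns some cores into iron complexes and ultrasmall debris, which produce negligible heat yet still leave oxide on calcination. About half the iron may be affected, and gelatin-containing preparations can retain much less in magnetic form.

Remedy: Recalculate before choosing.

1. Record moment against field to about 5 T for a known, frozen volume of each final fluid.
2. Remove the holder and water signal, and take the zero-field intercept of the high-field line as m₀.
3. Calculate c = m₀/(σ × aliquot volume). Match σ to the treated core size, using about 50 A·m²/kg for 7–8 nm.
4. Rank the recipes by corrected heating power/(c × heated volume), allowing for uncertainty in σ.

Check: Convert the calcination results to iron concentrations and calculate F = 0.70c/(total iron concentration). A citrate-free portion should give nearly one. Otherwise, review σ and the calibrations. Measure F for every batch, because it varies with preparation.

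Decision: Good heating per magnetic gram with low F means that the recipe wastes iron but leaves effective cores.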